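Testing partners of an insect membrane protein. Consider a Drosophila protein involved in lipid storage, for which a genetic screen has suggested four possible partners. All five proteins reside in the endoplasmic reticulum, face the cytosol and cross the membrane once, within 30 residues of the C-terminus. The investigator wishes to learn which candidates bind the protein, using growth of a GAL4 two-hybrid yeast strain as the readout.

Such tail-anchored proteins should be tested first at full length. Although nuclear reporters seem to demand soluble fragments, anchored fusions can give selective signals. Removing the anchor may discard the binding surface or misalign the partners, making every candidate appear negative.

Clone each gene through its native stop codon, with the GAL4 domain at the N-terminus, as both bait and prey. Make matching constructs ending just before the helix. Test each pair intact, singly truncated and doubly truncated, in both orientations, under histidine and adenine selection. Include empty vectors and an unrelated tail-anchored ER protein, which reveals nonspecific helix association.

Growth confined to intact pairs, with negative controls and expressed deletions, shows that the signal requires the anchor region. It does not prove helix contact, because deletion also alters localization. Growth of doubly truncated pairs shows that the cytosolic domains suffice. If nothing grows, try split-ubiquitin.

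The supporting evidence is limited and comes mainly from plants. Check positives in fly cells by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors.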